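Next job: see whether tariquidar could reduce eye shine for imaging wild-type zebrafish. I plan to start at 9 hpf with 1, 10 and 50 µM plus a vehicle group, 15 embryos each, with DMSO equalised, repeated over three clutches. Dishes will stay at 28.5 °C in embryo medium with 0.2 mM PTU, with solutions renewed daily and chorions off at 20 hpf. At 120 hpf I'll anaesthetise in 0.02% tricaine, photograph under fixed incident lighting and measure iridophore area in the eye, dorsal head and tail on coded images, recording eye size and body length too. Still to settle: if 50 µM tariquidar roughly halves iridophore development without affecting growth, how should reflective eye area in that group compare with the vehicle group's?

Eye shine comes from guanine crystals in iridophores, so under fixed lighting the reflective area should roughly track how much of the eye those cells cover. With growth unaffected, the eyes will be the same size in both groups, and less coverage will translate directly into less area.

Could the PTU be removing iridophores itself? It blocks melanin synthesis by inhibiting tyrosinase, which guanine crystal formation doesn't need. Larvae raised in the standard 0.2 mM keep their shiny eyes, which is why I need a second treatment at all. The vehicle group also gets the same PTU for the same time, so it will provide a strongly reflective baseline, and a drop from that can be assigned to tariquidar.

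Overlap between iridophores may keep the scaling from being exact, but the expectation is straightforward. At 120 hpf, the 50 µM group should have roughly half the reflective eye area of the vehicle group, both in absolute terms and as a fraction of the eye, with similar eye size and body length.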